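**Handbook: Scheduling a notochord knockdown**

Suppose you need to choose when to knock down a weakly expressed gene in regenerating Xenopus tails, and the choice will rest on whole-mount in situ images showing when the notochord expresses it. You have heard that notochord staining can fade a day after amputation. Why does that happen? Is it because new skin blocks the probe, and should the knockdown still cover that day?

Staining can fade, on qualitative evidence. Resealing is the likely reason, but real decline or reagent trapped in fresh cuts remains possible.

1. Fix one-day tails and recut half, to test access.
2. Run antisense and sense probes on both groups, to expose background.
3. Include fresh cuts, to verify the run.
4. If both groups are faint, try longer development before dropping that day, since scarce transcripts are easily missed.
5. If either group stains specifically, cover that day with the knockdown, because the transcript is present.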